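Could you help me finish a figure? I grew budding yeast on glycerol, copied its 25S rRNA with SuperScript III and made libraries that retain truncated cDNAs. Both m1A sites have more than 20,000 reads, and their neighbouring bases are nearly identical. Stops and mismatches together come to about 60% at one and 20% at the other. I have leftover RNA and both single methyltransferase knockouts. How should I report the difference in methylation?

Most people would divide the signals and report a threefold difference, but your sites could be equally methylated, or even ranked the other way. The enzyme can pass m1A and insert the correct T, and similar neighbours do not make this equally likely. A severalfold underestimate is possible at any depth.

1. Calculate s = a + (1 − a)m, where a is the fraction of reads covering the 3′ neighbour that end there and m is the mismatch fraction at the site. Correct for knockout background.
2. Assuming equal recovery of stopped and read-through cDNAs, report each occupancy as between s and 100%, unranked.
3. Purify 25S rRNA from your leftover preparation and both knockouts. Run nucleoside LC-MS with an isotope-labelled internal standard, and multiply m1A/A by the adenosines per molecule.
4. Each knockout gives the remaining site's occupancy. Check that these sum to the wild-type total, allowing roughly 10% error, and plot them.

Do not substitute matching oligonucleotide standards for step 3. Even a straight calibration line may have the wrong slope for native rRNA.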